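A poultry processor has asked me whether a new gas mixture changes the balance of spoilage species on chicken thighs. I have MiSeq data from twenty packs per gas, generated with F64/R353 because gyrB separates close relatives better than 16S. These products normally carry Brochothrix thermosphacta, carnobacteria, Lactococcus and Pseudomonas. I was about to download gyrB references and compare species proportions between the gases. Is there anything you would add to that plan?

Download parE as well, and include its reads in your abundances. Your primers pick up this related gene so readily that it yields around four in five Brochothrix reads and 70–95% of carnobacterial reads. With gyrB references alone, those organisms would lose most of their counts while Pseudomonas kept all of its own, distorting the balance you want to compare.

Take both genes from multiple genomes per species, trim them to the amplicon, and assign reads against the labelled collection in one search. Let distances within and between species determine the cutoff.

Within each pack, add a species' gyrB and parE reads, then divide by the combined gyrB and parE reads of the whole pack. Compare these proportions between gases without halving them, as using both genes does not double the estimates. If a species' parE fraction varies widely among packs, look for sparse counts or wrong assignments.

Some bias will remain, with Brochothrix possibly far too low and Lactococcus too high. Include a mock community, and confirm important differences by species-specific qPCR before advising the processor.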